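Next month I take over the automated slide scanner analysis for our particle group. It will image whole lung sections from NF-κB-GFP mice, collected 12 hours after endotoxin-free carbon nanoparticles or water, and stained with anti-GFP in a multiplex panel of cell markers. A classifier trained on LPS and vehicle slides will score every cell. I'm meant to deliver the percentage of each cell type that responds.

The scanner still depends on anti-GFP staining, which can be blank after this exposure even though wild-type lungs induce epithelial chemokines and recruit neutrophils. Training on bright LPS slides won't make a zero mean "unresponsive".

I'll label the output "GFP-positive fraction" and request fresh lungs from all three groups. From those I'll isolate type II cells and macrophages and run qPCR for Cxcl1, Cxcl5, Tnf and Il1b against Actb and Hprt. I'll name the responding populations by their induction over the same cells from water-treated mice.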